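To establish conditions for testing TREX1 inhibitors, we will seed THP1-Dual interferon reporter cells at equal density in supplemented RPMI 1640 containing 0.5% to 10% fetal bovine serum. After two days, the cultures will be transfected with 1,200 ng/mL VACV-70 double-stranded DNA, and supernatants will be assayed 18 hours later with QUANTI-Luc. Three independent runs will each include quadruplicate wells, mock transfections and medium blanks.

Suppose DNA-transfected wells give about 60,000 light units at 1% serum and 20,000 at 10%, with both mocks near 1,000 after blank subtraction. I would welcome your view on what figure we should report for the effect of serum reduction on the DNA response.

The cells spend about 66 hours in low serum and are also transfected, so loss of viability deserves a thought. However, fewer living cells would be expected to make less luciferase, and the 1% cultures give more. The reporter is already secreted, so lysis should release little extra, and the matching mocks give no sign that serum stress alone activates it. Any poorer growth or survival at 1% would make the increase per living cell larger than the increase per well. Cell loss is therefore not a credible explanation for this result.

Report an approximately threefold higher DNA-induced reporter response at 1% serum than at 10%. Induction over mock is about 60-fold versus 20-fold, and subtracting the mocks gives 59,000 divided by 19,000, or 3.1, which is effectively the same figure. Calculate the ratio within each run from the quadruplicate means, then give the geometric mean and spread across the three runs, describing it as reporter output per well at equal seeding density.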